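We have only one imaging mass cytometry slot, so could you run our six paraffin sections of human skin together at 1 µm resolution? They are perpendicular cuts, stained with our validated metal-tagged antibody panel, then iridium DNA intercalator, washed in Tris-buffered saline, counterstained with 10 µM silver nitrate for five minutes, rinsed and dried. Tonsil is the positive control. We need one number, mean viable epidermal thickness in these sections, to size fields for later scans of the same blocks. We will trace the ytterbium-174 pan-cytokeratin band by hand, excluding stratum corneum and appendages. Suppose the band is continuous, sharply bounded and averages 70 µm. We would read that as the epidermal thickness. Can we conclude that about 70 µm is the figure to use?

The main thing to settle is whether anything other than keratin could draw or shift the band at mass 174.

The silver counterstain deserves the first look, because it adds a metal that the instrument can detect. Its isotopes are at 107 and 109, its oxides at 123 and 125, its argon adducts at 147 and 149, and its dimers at 214 to 218. None falls on 174. Silver can also precipitate with chloride left by the saline wash and bind to melanin or sulfur-rich proteins, but those deposits would still report as silver. Nor should five minutes at 10 µM strip ytterbium from its chelator, which strongly favours trivalent lanthanides. Iridium, at 191 and 193, is also well clear.

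Other tags could contribute through neighbouring ytterbium isotopes or gadolinium-158 oxide, if your panel includes them. Such spillover is typically a few percent at most, so it could add a faint haze but would not be expected to move a sharp edge in abundant keratin. The antibody itself also labels appendages and may label stratum corneum, but you exclude both. Patchy staining would conflict with the continuous band you describe, and tonsil epithelium provides a check that the antibody worked.

That leaves the geometry. Oblique cutting would inflate the thickness, but your cuts are perpendicular. At 1 µm resolution, an error of a pixel or two at each boundary amounts to only a few micrometres in 70, too little to matter for sizing fields. Fixation and paraffin processing shrink skin, which would matter if you wanted its thickness in life. Your later scans will use the same processed blocks, however, so the shrunken dimension is the one you need. Ablation consumes the scanned tissue but leaves those blocks available for fresh sections.

Yes, if the band looks as you describe, about 70 µm is the mean viable epidermal thickness to use for sizing those fields. Go ahead with all six sections in the one slot as planned.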